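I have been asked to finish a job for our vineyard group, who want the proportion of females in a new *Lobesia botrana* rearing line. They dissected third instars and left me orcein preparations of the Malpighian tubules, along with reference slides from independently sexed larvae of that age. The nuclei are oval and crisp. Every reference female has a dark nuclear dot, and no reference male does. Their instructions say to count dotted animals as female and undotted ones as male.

I will score the slides as instructed, taking a consistent dot as female and its absence across many good nuclei as male. The dot is the W chromatin body, so all I need is for females of this age to display it dependably.

With older material from this species I would hesitate. By the fifth instar, the nuclei are highly polyploid and a female's body may be minuscule or missing, while in adults it breaks into pieces. A blank slide from a late larva would send me to the gonads or back for younger animals.

These are already third instars, though, with the lower-ploidy nuclei in which the body shows clearly. The matching references behave just as they should. I have no reason to withhold the male calls or ask for more larvae.

That leaves me to read each slide against the references, tally the sexes, and divide females by the total. I will send the group that proportion with a binomial confidence interval and a note of the instar.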